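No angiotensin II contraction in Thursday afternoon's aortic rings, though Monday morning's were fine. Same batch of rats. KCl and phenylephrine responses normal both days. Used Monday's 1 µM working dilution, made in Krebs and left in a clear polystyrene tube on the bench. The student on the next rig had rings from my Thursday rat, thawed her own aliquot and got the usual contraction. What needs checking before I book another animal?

Your working dilution has almost certainly gone off. Dilute angiotensin II sticks to plastic, and three days in Krebs at room temperature also allows microbial growth and peptide breakdown. Normal KCl and phenylephrine responses show that your rings and rig were working, and your neighbor's result shows that the rat could respond. Throw out Monday's tube.

The one thing to check is whether your frozen stock is good. It probably is, given Monday's response, but you can confirm that without an animal by asking for a couple of spare rings from her next prep. Mount them on your rig, check them with KCl, and give one 100 nM from a fresh aliquot of yours and the other 100 nM of hers. If both contract, carry on. If only hers works, check your dilution arithmetic and replace your stock. If neither works while her own rings respond, compare protocols, particularly aortic segment, endothelial removal and any earlier angiotensin exposure. If no spare rings are coming, it's reasonable to book the rat and have one of her aliquots on hand as a backup.

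From now on, keep a 1 mM stock in sterile water as single-use aliquots at -20°C or below. Make dilutions on the day in low-binding polypropylene tubes, keep them on ice, and discard them afterward. Including 0.1% BSA in the most dilute tubes reduces adsorption, though it can foam in a gassed bath, so keep the additions small.

Use a separate ring for each comparison, because rat aorta desensitizes quickly to angiotensin II and a second challenge can make good peptide look bad. Record Thursday's angiotensin result as a probable reagent failure. The KCl and phenylephrine data should still be usable.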